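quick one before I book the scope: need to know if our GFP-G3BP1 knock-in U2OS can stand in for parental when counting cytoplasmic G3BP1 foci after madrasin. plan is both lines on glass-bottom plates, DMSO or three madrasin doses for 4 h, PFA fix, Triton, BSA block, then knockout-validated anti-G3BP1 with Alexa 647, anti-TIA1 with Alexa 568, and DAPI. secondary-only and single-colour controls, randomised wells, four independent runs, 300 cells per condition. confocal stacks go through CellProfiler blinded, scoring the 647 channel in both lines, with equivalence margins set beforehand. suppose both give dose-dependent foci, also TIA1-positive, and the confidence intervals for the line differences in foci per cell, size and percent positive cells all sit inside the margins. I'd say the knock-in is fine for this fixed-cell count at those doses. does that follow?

What matters here is whether the two lines give the same fixed-cell measurements, and whether any step could make different lines appear alike.

GFP could alter G3BP1 abundance or its tendency to condense, shifting the dose at which foci appear. That is a real possibility, but it is exactly what the comparison tests across three doses. The tag could also obstruct antibody binding. For this to conceal a biological difference, however, it would have to compensate closely across focus number, size and the percentage of positive cells, which seems unlikely. Scoring the same antibody in both lines avoids comparing GFP brightness with immunostaining.

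The optical risks are also limited. GFP contributes essentially nothing to the 647 channel, and single-colour controls address leakage from Alexa 568. Madrasin is an aromatic compound, so fluorescent deposits are conceivable, but they would be unlikely to survive washing, emit in the far red and also appear TIA1-positive. Knockout validation and secondary-only controls further support the identity of the signal.

Fixation and permeabilisation are not entirely passive. PFA can alter the appearance of condensates, and Triton can extract poorly fixed protein, potentially differently for a tagged version. That would matter for a claim about living cells, but the intended use includes these very steps. DMSO and the glass surface could cause some stress, which the vehicle wells would reveal. Madrasin might also induce foci through effects unrelated to splicing, but no mechanism is being claimed. Finally, a dose-dependent response in both lines argues against agreement arising simply because nothing happened or the count was saturated throughout.

Yes, the conclusion follows, and I would go ahead as planned. With the confidence intervals inside margins chosen beforehand, I am fairly confident that the knock-in can replace the parental line for this antibody-based count after four hours at those doses. The remaining risk of a meaningful hidden difference is small, and none of these concerns warrants changing the design.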